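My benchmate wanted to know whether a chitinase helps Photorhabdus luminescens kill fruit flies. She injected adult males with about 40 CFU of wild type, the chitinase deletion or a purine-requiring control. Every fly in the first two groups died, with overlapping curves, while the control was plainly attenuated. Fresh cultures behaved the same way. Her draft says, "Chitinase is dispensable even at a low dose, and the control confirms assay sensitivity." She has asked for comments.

The draft should read, "No difference was detected at 40 CFU." Forty cells sounds low, but it killed every wild-type-infected fly and may let a slightly weakened strain do likewise. Her control demonstrates sensitivity to severe defects only.

She should step wild type down threefold at a time until about 5–10% of flies live, then compare the strains at that dose and at three times it. Reasonable opening guesses are 10 and 30 CFU, although they have little evidence behind them and her titration should decide. She needs over 50 flies per group, about four days of observation and plate counts showing matched inocula. Going as low as 3 CFU would confuse matters, since exp(−3), or 5%, of flies would get no bacteria.

For each dose, she should report a log-rank test against wild type injected alongside, with death times and final survival. Separation only at the lower dose would suggest a modest role for chitinase, worth repeating independently and checking by complementation.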